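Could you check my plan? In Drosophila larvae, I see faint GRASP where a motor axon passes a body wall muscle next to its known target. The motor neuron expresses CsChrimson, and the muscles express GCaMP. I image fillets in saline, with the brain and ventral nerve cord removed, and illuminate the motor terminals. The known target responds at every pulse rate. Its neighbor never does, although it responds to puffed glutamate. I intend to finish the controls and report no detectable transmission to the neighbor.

The standard test is to stimulate in plain saline and take the response at face value. Its weakness appears in intact brains, where inhibitory neurons can keep a connected cell silent. There, you would repeat the recording in picrotoxin and CGP54626 before interpreting a blank.

Your fillets have no central nervous system, and larval body wall muscles in Drosophila have no inhibitory motor innervation. No such circuit remains to hide a response, so go ahead without blockers.

Image the muscle directly beneath the GRASP site, keeping the known target in view to confirm stimulation. Finish each recording with the glutamate puff, and discard trials in which contraction moves the region out of focus. Give larvae raised without retinal the same illumination. Calculate ΔF/F against the prestimulus baseline, average the integrated responses within each larva, and compare groups with a Mann-Whitney test.

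If the neighbor remains flat, your proposed wording is right. The faint labeling could reflect membranes that touch without forming a working synapse.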